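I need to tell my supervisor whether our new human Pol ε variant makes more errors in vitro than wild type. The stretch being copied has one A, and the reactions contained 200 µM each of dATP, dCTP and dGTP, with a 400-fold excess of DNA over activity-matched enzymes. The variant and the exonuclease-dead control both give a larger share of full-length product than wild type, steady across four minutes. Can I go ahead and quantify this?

Yes, calculate 100 × full-length / (full-length + stalled) for each lane, leaving out unused primer, and average over time. Proofreading gets masked when the test base is C and dGTP is withheld, because wild-type enzyme then inserts mostly A and continues about as often as exonuclease-dead enzyme. Your test base is A, with high dNTPs and plentiful DNA, so the ordinary reading applies. Findings vary among labs, so check that your control gap repeats. Then report that the variant misincorporates and extends more often than wild type under these forced conditions.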